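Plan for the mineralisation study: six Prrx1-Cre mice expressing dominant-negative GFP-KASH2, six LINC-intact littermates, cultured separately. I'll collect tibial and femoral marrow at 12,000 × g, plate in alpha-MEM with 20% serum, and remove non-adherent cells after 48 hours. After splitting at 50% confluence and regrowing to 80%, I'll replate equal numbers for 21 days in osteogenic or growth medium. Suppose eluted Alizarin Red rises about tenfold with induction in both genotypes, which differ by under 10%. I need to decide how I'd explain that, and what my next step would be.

Consider what a KASH2-expressing stromal cell goes through. It is briefly spun out of the bone, attaches to plastic, divides through two replatings and then spends three weeks in a crowded layer. Could it be lost along the way, leaving unaffected cells to mineralise? During the spin it is rounded and supported by fluid and neighbouring cells, with little reliance on nuclear anchorage, so selective death seems unlikely. Slower growth or transgene silencing has more time to act. However, if disruption halved mineralisation, roughly 80% of the culture would have to be unaffected to bring the difference below 10%. Prrx1-Cre recombines most limb stromal progenitors, and recombination is inherited, so that would take a substantial takeover.

Once settled, the cell experiences stiff plastic and a sustained chemical instruction to differentiate, with abundant phosphate and no applied loading. It can respond through pathways that need little force transmission to the nucleus. Day 21 staining could hide an early delay, but a major lasting defect should still show.

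I would therefore explain the result as LINC disruption having little effect on chemically induced mineralisation in static culture, with the tenfold rise showing that both genotypes responded. It would leave a role in mechanical responses open. Next, confirm nuclear-rim GFP and nesprin displacement in cells from the same passage, then compare genotypes with and without cyclic strain or vibration under submaximal induction. Measure early alkaline phosphatase and osteogenic transcripts as well as mineral, looking for a smaller response to loading in the mutants.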